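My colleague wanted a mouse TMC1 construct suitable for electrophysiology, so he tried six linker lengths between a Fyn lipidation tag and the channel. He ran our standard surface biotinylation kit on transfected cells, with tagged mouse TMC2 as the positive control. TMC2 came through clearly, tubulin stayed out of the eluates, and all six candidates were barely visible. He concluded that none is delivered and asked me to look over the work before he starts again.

Judging delivery by biotinylation is routine, but it assumes that the protein can be labeled once it arrives. Lipid-tagged mouse TMC1 labels weakly even when it reaches the surface and carries current. TMC2 shows only that the kit works, and tubulin shows only that the cells stayed intact. Human TMC1, which labels well, would have been equally misleading as a control.

The likely cause is that mouse TMC1's extracellular lysines lie against the membrane or are salt-bridged. This comes from modeling and remains untested. Before trusting the kit for any construct, he should check its predicted structure for exposed lysines that his changes leave alone, and show that a known surface-localized version labels well above an ER-retained one. For these six, I recommend keeping the plasmids and changing the assay.

1. Add C-terminal mCherry and coexpress EGFP-CAAX to mark the plasma membrane. Include surface-targeted and ER-retained mouse TMC1.
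2. Collect confocal sections showing a distinct cell edge. Choose cells without knowing the construct, and keep acquisition and thresholding rules identical.
3. Compute each cell's thresholded Manders coefficient by dividing marker intensity in pixels above both thresholds by all marker intensity above its own threshold. Expect roughly 0.5 for lipid-tagged TMC protein and 0.01 or less without the tag.
4. Set sample size from the spread of the controls, and rank candidates by their means over independent transfections. Call differences within replicate variation ties.
5. Isolate plasma membranes from the best candidates and blot them, normalizing to Na/K-ATPase. Run the retained control and probe for an ER marker, because contaminating organelles contribute some signal.

If imaging and fractionation agree, a faint eluate is no reason to reject a construct. Overlap cannot prove membrane insertion, however, and it has not been validated for separating close competitors. Only recording will show which construct gives useful currents.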